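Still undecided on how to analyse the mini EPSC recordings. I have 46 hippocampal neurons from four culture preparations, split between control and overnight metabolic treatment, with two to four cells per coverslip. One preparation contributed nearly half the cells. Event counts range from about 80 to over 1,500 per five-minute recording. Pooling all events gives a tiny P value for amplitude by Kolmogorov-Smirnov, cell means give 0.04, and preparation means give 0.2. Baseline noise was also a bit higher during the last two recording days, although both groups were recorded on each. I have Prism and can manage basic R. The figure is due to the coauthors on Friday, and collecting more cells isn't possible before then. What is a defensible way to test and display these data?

Use a mixed model on one value per cell, and show the cells grouped by preparation. Drop the pooled Kolmogorov-Smirnov test, because events within a cell aren't independent.

1. Apply one amplitude threshold to all recordings, set from the noisiest days (about three to five times RMS noise). Check that noise and series resistance are similar between groups.

2. Take each cell's median amplitude, so that busy cells don't dominate. Analyse frequency separately.

3. In R, load lmerTest and fit `lmer(log(amp) ~ treatment + (1|prep) + (1|prep:treatment) + (1|coverslip))`, with unique coverslip IDs. Report the percentage change, 95% confidence interval and Kenward-Roger P value. A singular fit is unsurprising with four preparations. If the model won't behave, use a paired t test on preparation means in Prism.

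4. Refit without the large preparation, then with noise as a covariate, and report whether the effect holds.

5. Plot cells as dots coloured by preparation, overlaid with paired preparation means. For cumulative distributions, average the per-cell curves and attach no P value.

Commit to this before seeing the result, and give event, cell, coverslip and preparation counts in the legend. P may well exceed 0.05. If so, tell your coauthors the effect size and how many preparations agree in direction, and call the result inconclusive.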